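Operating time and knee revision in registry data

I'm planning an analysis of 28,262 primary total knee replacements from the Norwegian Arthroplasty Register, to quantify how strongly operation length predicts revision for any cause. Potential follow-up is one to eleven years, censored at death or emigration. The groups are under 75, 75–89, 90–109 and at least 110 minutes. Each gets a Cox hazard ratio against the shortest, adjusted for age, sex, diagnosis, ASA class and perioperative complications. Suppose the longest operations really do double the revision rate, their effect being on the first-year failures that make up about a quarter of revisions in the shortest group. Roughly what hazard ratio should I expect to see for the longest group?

I take this to mean a hazard ratio of 2 in the first year and 1 afterwards. A standard Cox model assumes one constant ratio, so it will blend those periods, weighted approximately by their events. That matters here because three quarters of the reference group's revisions occur after the effect has ended. For every 25 early and 75 late revisions in that group, a comparable longest group would have 50 and 75, or 125 against 100.

Fit separate ratios for the first year and later follow-up to recover the doubling. From the single model you planned, expect a hazard ratio of only about 1.25.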